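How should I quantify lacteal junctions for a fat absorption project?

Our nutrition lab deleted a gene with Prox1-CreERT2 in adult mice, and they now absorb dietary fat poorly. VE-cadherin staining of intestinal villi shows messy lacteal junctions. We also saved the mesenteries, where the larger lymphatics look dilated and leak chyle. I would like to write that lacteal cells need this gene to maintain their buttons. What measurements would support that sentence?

Those leaking mesenteric vessels matter most, because your lacteals drain into them. In juvenile ear skin, collector disruption can disorganize buttons in capillaries that never lost the gene, within two weeks and without a challenge. Your driver targets both compartments, so lacteal measurements alone cannot support your sentence. Here is what I would do.

First, use a reporter to map recombination in gut and mesentery at your induction age.

Second, note both the genotype of each segment and the state of its outflow. Take your baseline from matching segments in tamoxifen-treated control littermates. Reporter-negative lacteals in mutants may share the damaged outflow.

Third, distinguish vessels by blind ends, valves and position, because mutant collectors can turn on LYVE1.

Fourth, measure lacteal button length, spacing and orientation against control ranges. Gaps are normal there, and messy staining does not establish zippering. Sort collector junctions into linear, thick or reticular, jagged, and discontinuous classes, then compare fractions per mouse. In collectors, gaps are pathological.

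Fifth, and most importantly, delete the gene with a driver that hits collectors and spares lacteals, validating that pattern in adult intestine. If the lacteals still deteriorate, your original knockout cannot demonstrate a local role, though it may exist. You would need sparse or lacteal-restricted deletion with healthy collectors. If lacteals stay normal despite comparable collector damage, the indirect explanation weakens.

Finally, before blaming collectors, confirm that the abnormal lacteals in that second line are unrecombined, that collectors deteriorate earlier, and that a tracer drains poorly.

The evidence is thin for your setting. Lacteal damage after VE-cadherin deletion has been attributed to collector failure, but the button evidence comes from ear images, and flow was not measured as its cause. Adults may respond differently, so run your own time course. For now, write that lymphatic deletion causes lacteal junction abnormalities accompanied by collector leakage.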